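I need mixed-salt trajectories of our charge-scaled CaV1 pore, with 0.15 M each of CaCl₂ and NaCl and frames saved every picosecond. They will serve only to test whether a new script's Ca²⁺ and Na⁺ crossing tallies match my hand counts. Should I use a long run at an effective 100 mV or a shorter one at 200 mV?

Ions won't slip through unseen between frames saved that often. What gives me pause is using a stronger push to collect competing events, since that can alter their proportions. This pore's simulated preference for Ca²⁺, tens to one at 100 mV, is essentially gone at 200 mV, probably because Na⁺ escapes the calcium block more easily. Anyone after physiological selectivity needs about 100 mV or less, and must compare ratios at matched effective voltage.

For that to mislead me, though, I would have to treat the ratio as a property of the channel. I'm comparing two counts of the same trajectory, and a correct script must agree with me whatever the ratio is. Frequent Na⁺ crossings will actually exercise it better. I'll take the shorter run at 200 mV, count both ions by hand, and check the script event by event.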